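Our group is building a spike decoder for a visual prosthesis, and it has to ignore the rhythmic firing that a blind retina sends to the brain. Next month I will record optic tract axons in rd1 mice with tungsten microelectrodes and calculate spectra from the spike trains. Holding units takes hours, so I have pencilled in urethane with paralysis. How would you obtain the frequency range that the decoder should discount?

Replace the urethane with ketamine/xylazine, and avoid benzodiazepines. These axons inherit the retinal rhythm, which urethane drags down to roughly 7-8 Hz and narrows sharply, so your decoder would discount the wrong range. With ketamine/xylazine, anticipate a broad peak at 10-15 Hz, similar in frequency to isolated retina. Paralysis can stay, provided you ventilate, establish top-up timing in unparalysed mice and monitor heart rate throughout. Use the median peak centre, and extend the median width to cover differences between animals. Supporting data are scarce, so verify the range in awake mice before fixing it.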